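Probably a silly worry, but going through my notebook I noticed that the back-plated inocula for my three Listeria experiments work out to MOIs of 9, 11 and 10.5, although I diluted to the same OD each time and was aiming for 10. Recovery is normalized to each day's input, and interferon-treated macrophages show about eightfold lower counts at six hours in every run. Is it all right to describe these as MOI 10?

Yes, MOI 10 is a fair description. Values of 9, 11 and 10.5 are within ordinary plating error of your target, since a count of 100 colonies carries about 10% uncertainty from sampling alone. Normalizing to each day's input already accounts for the small differences, and they have no bearing on a reproducible eightfold effect.

In the methods, you could write, "Macrophages were infected at a target MOI of 10 (actual range 9 to 11, determined by plating the inocula), and recovered CFU were normalized to the input for each experiment." In the text and figure legends, "MOI 10" is enough.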